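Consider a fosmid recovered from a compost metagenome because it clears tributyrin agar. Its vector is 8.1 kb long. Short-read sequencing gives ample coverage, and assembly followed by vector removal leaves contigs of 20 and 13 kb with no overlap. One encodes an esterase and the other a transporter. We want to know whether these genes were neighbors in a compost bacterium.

Start with what ligation can make. One product has one insert and one backbone. Another runs vector, insert A, vector, insert B, with the inserts potentially drawn from different organisms.

Packaging selects for a total length of roughly 38 to 52 kb. For n backbones, our total is 33 + 8.1n kb, giving 41.1 or 49.2 kb. Both pass. Short-read assembly then collapses identical backbones, and vector removal discards the junctions. A double construct therefore looks like one insert broken by a repeat, so neither the contigs nor their combined length establishes linkage.

The geometry supplies four checks. The first two are untested predictions that should be verified with the last two.

1. Each insert has two ends, so count contig ends adjoining vector in the unfiltered reads. Expect two for one interrupted insert and four for two inserts. Mixed clones also give four, so use a restreaked colony.
2. Collapsed copies accumulate reads, so divide median vector depth by median insert depth. Expect about n. Coverage bias makes this only suggestive, and pooling without barcodes invalidates it.
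3. Identical backbones are distinguished by their flanks, so assemble the circle from long reads with vector retained. Require reads crossing each complete backbone into unique DNA on both sides. This step matters most.
4. Cutting a circle n times yields n fragments, so digest with an enzyme that cuts once per backbone and nowhere else. The sizes should add up to the assembled length.

If vector separates the inserts, annotate and classify each independently, treat edge genes as possibly truncated, and subclone to locate the activity. If reads or a sequenced PCR product connect the contigs without vector, interpret them as one insert. Gene order within each contig remains useful either way. Until then, report two contigs that may be one interrupted insert or separately cloned fragments, with linkage unknown.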